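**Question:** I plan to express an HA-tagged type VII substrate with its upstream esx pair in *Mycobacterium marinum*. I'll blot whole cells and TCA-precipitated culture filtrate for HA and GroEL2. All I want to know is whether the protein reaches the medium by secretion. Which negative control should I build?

**Best answer:** The usual choice, a secretion motif mutant, asks one substitution to stop a whole process, and such changes can abolish one output while sparing another. The supposedly dead K78I form of the kinase LKB1 fails to slow tumour growth yet restores gene expression, probably through leftover activity.

Likewise, a motif mutant can vanish from the medium while remaining fully extractable with Genapol detergent, making a real surface signal look like background. But that misleads only someone who is measuring the surface. You are asking about the filtrate, and protein that stays on the bacteria is removed with them.

So change the motif tyrosine to alanine. A filtrate band that disappears in the mutant, with substrate in both cell samples and GroEL2 in neither filtrate, supports secretion.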